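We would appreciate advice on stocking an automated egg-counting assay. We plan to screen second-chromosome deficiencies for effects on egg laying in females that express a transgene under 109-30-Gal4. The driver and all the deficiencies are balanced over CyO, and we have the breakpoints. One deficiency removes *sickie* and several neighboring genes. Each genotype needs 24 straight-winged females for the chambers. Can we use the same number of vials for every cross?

Size each cross after a small survival test, starting with the deficiency that removes *sickie* (*sick*). That is the gene in which 109-30-Gal4 is inserted. The driver fails to complement the lethal allele sick^NP0608, leaving few or no straight-winged adults where a third would be expected. That result is only briefly reported, and whether deficiencies behave likewise is open.

1. Use your breakpoints to flag any other deficiency affecting *sick*.
2. Cross driver/CyO to each deficiency/CyO on a small scale, and tally curly and straight wings.
3. Count enough adults that (2/3)^n, the chance of missing a fully viable class among n flies, is small.
4. Inspect the straight-winged females and check their fertility. Normal survival does not guarantee normal egg laying, which is your readout.

Where about a third have straight wings, allow roughly 144 adults for 24 females. Where the share is clearly lower but the flies are healthy, calculate from that share. Where none appear, redesign that part of the screen before giving it more vials.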